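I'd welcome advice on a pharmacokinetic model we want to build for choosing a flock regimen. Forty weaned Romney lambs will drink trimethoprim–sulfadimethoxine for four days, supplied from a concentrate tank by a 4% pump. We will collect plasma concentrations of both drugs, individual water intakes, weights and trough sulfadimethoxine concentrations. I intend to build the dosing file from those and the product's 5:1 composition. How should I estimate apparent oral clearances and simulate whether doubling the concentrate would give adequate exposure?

The most important change is to the dosing file, which needs measured trough trimethoprim. When concentrate is pumped into a water line, the bulk of the trimethoprim can be lost even with sulfadimethoxine on target. Apparent clearance is dose divided by area under the plasma curve, so a dose overstated tenfold inflates it tenfold. Your model would attribute to the lamb a loss that occurred before it drank. This shortfall is documented for one product and system, and its size on your farm needs measuring.

1. Draw water from several troughs ahead of each daily renewal and at 1, 4, 8 and 12 hours. Assay both compounds and compare each with its target.
2. Enter each interval's dose as measured concentration times that lamb's intake. Keep the time detail, since sulfadimethoxine can fluctuate too.
3. Continue water sampling during the plasma washout. Trimethoprim can stay in troughs for days, and continued intake could look like slow elimination.
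4. Fit each drug separately. If trimethoprim cannot be assayed in water, report its dose and apparent clearance as not determined.
5. Simulate from delivered concentrations, and verify any new stock recipe at the trough.

Do not assume that doubling the concentrate doubles delivery. Trimethoprim dissolves to only about 0.4 g/L in water, and precipitation is the likely, though unconfirmed, reason for the loss. Binding to plumbing or biofilm is another candidate. Weaker stock is only something to try: changing from a 4% to a 10% pump takes 2 g/L down to 0.8 g/L, still above that solubility. Mixing the product 1:1 with organic diluent does not prevent the shortfall.

Finally, expect very low plasma trimethoprim, perhaps too low to fit. Little reaches the blood of weaned lambs even from a direct oral dose, so better delivery is unlikely to rescue it. Measure both drugs in this run, and make sulfadimethoxine alone through a 10% pump your leading candidate regimen.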